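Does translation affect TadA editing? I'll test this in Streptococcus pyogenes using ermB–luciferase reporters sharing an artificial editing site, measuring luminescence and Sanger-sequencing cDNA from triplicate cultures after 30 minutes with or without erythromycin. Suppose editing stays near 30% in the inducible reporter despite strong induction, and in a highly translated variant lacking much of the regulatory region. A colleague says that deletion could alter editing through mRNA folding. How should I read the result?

TadA recognises a local hairpin, so folding could matter in principle. Here, though, there is no editing difference for the deletion to explain. To conceal a translation effect, refolding would have to cancel it almost exactly. The inducible reporter also gives the same answer without any deletion, since its translation rises strongly while editing stays put. Thirty minutes should allow most of the mRNA to turn over, given typical bacterial half-lives of a few minutes, so a change had time to appear.

Read the two reporters as agreeing that translation has no appreciable effect on TadA editing at this site under these conditions, within Sanger's resolution of several percentage points.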